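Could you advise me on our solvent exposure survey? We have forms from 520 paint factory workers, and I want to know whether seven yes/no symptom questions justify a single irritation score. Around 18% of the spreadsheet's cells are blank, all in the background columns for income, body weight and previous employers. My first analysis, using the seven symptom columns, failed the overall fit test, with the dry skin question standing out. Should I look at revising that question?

Yes, that is a reasonable next move. Blanks can produce a false rejection when someone replaces missing item responses with the likeliest answer for that person and question. The replacements are too predictable, and refitting does not absorb the distortion. Your blanks all lie in columns that never entered the analysis. The symptom answers are complete and came from the workers, so the test has its ordinary meaning.

1. Confirm the coding. Every symptom should have yes as one and no as zero, since a reversed column can cause misfit by itself.

2. Keep all 520 workers. Check that your software has not dropped anyone for lacking a background value.

3. Fit the Rasch model by marginal maximum likelihood. It gives the probability of a yes as p = 1/(1 + exp(δ − θ)), where θ is the worker's irritation level and δ is higher for symptoms that are reported less readily.

4. Run Q1, which compares observed and expected yes counts for each question within total score groups. Merge neighbouring groups if expected counts are very small.

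5. Plot the observed and expected proportions for dry skin. If the observed curve is flatter, the question tracks irritation less closely than the model requires.

6. Review its content. Dry skin might also reflect handwashing or cold weather, so ask a few workers how they understood it.

7. If the plot and content both point to a problem, refit without that question. Compare Q1, scalability H and person separation reliability between the two versions.

8. Report both analyses, and confirm any shortened or reworded scale in fresh respondents, because a revision usually looks best in the data that prompted it.

The background gaps will need attention if you later relate the score to those variables. They need no treatment for this validation.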